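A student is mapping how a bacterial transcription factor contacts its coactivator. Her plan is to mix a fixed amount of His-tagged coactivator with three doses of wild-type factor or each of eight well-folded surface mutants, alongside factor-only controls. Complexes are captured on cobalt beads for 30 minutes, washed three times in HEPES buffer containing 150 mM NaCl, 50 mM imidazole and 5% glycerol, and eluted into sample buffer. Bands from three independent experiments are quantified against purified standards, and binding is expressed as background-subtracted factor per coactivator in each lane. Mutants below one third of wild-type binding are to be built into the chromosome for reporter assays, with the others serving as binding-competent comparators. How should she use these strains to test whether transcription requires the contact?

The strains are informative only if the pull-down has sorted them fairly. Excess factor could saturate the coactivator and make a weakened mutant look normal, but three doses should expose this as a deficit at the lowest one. The 50 mM imidazole may strip some coactivator from cobalt, which raises a question about the denominator. Is that loss independent of the binding being measured? If complexes stay on the beads better than free coactivator, wild-type lanes will contain more of both proteins. A mutant recovering a quarter as much factor and half as much coactivator would then score 50% and become a comparator. Its poor transcription would seem to argue against a role for the contact.

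This is only a possibility, but it is cheap to check. She should add coactivator-only lanes and plot coactivator recovery against dose for each variant. Unless recovery proves independent of the factor, she should classify mutants by background-subtracted factor at fixed coactivator input, reporting recovery separately.

She can then build both classes at the native locus and measure the reporter beside wild type, checking factor abundance by immunoblot. A requirement for the contact is supported if normally abundant weak binders lose activity while comparators retain it.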